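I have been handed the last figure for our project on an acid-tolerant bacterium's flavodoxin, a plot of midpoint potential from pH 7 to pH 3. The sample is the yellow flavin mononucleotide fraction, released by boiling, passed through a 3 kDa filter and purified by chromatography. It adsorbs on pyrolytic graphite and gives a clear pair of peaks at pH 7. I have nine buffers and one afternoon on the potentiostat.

Most people would move one coated electrode through the buffers and read off the peaks. Is there any reason for me to do otherwise?

There would be if the film were protein. A protein that keeps its fold in acidic solution can still lose its signal permanently at the same pH on an electrode, probably because it changes shape while adsorbed. The bacterium's acid tolerance would be no guarantee. I would then need a fresh film for each acid step, with a return to the starting buffer to measure recovery.

But boiling, filtration and chromatography have removed the polypeptide. What sits on my graphite is a small cofactor, which has no protein fold for the surface to distort.

So I will run the ordinary series. I will deoxygenate each buffer, let the electrode equilibrate, and average the anodic and cathodic peak potentials. I will keep the flavin out of bright light and recoat if gradual desorption makes the peaks hard to locate. Then I can plot the midpoints against pH.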